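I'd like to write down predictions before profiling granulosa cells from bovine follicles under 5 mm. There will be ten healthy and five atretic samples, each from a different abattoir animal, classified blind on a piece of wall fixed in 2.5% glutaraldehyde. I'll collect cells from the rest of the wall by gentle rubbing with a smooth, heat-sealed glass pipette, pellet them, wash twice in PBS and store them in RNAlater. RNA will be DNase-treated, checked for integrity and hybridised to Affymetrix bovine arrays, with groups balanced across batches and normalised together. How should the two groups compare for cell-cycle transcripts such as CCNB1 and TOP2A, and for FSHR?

The obvious prediction is that atretic samples will have less CCNB1, TOP2A and FSHR. Granulosa cells in healthy small follicles are dividing and responsive to FSH, whereas atresia brings cell-cycle exit, loss of that responsiveness and cell death.

Could rubbing bring theca along and distort the comparison? Theca lacks FSHR, so a large excess of it in the atretic samples could mimic a fall. Dilution alone, however, would need about half the RNA to be thecal to produce a twofold drop. Granulosa cells lift off easily, especially in atresia, while theca is held in a collagenous matrix behind the basal lamina. A smooth pipette used gently should release very little of it, and even a few percent would barely move these transcripts.

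The prediction therefore holds. Write down that CCNB1 and TOP2A will be clearly lower in atretic follicles, along with other proliferation genes such as CDK1 and MKI67. Expect FSHR to be lower too, probably by a smaller and more variable margin, depending on how advanced the atresia is.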